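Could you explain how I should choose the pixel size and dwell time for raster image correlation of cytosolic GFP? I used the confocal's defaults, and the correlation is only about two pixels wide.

Your pixels are probably too large. Aim for about 50 nm, so the beam's radius spans four to five pixels.

1. Use a 1.2 NA water objective and a 1 Airy unit pinhole, and zoom until 256 × 256 pixels cover about 13 µm.
2. Start at 4 to 8 µs dwell, which suits cytosolic GFP at roughly 20 to 30 µm²/s. Slower species need longer.
3. Collect 50 to 100 frames of dim cells at low power, scanning unidirectionally without averaging, ideally with photon counting.
4. Subtract a moving average, and calibrate the beam waist with a dye of known diffusion coefficient.

A narrow correlation between lines is normal for fast GFP. If it stays two pixels wide along the line, suspect detector noise and exclude those points.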